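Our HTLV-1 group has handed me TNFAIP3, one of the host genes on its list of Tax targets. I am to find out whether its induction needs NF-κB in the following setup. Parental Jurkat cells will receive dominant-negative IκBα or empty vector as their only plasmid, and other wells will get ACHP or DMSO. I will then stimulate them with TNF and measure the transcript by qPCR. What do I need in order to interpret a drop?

These blockers make me pause when Tax is the inducer. NF-κB keeps Tax stable in transfected Jurkat cells, and both treatments leave less of the protein, so a target could go quiet just because Tax has dwindled. Not every lab gets the same result, which is why I would blot for it in any Tax experiment of mine.

Here, though, the inducer is TNF, which I pipette in at a fixed dose. Parental Jurkat cells carry no HTLV-1, and neither plasmid encodes Tax. There is no Tax to lose, and so nothing to blot or titrate on that account.

I will run each condition with and without TNF, keeping DMSO and total DNA equal within comparisons. I need good transfection efficiency, since untransfected cells will still respond. I will check viability, confirm blockade by looking at nuclear p65, and normalize TNFAIP3 to stable reference genes across three independent experiments.

If both blockers suppress induction in healthy cells, I will conclude that TNF induces TNFAIP3 through NF-κB.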